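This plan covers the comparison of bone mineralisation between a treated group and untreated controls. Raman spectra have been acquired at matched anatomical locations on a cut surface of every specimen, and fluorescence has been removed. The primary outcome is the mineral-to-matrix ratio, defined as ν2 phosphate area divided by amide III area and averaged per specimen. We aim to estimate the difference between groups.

We will obtain ν2 by curve fitting, because direct integration would count the organic shoulder at 380–410 cm⁻¹ as apatite. That region will never anchor a baseline, since this would subtract genuine phosphate.

1. Remove residual background using anchors near 370–378 and 495–505 cm⁻¹.
2. Fit the pooled mean over 375–500 cm⁻¹ with five non-negative Gaussians. Restrict the organic centre to 388–397 cm⁻¹. Initialise the phosphate centres at 420, 430, 450 and 460 cm⁻¹, bounding their widths to protect the shoulder.
3. Refit each spectrum, allowing little movement in centres or widths.
4. Total 1.0645 × height × full width at half maximum over the four phosphate components only.
5. Verify that shoulder residuals lack structure, totals withstand different starting values, and organic area varies with amide III. Record ν1 width to monitor crystallinity.

Should fitting prove unstable, we will integrate 410–460 cm⁻¹ above the same baseline for all specimens and disclose that some organic signal remains. Neither measure is calibrated against mineral content, so group differences will be reported as relative.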